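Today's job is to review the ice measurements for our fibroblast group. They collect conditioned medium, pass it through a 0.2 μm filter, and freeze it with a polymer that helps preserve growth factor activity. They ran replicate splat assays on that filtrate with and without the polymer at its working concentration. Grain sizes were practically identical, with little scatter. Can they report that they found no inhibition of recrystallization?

Comparing solutions with and without additive is standard, but it can miss inhibition that appears only in the presence of cells. If the group were banking the fibroblasts, I would also ask for matched cell suspensions with and without polymer. What they freeze has passed through a filter that removes cells, though, and they assayed that same liquid. Their comparison therefore fits the job. I'll calculate the ratio of treated to untreated grain size, attach its confidence interval, and approve the statement that the polymer showed no detectable inhibition under these conditions.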